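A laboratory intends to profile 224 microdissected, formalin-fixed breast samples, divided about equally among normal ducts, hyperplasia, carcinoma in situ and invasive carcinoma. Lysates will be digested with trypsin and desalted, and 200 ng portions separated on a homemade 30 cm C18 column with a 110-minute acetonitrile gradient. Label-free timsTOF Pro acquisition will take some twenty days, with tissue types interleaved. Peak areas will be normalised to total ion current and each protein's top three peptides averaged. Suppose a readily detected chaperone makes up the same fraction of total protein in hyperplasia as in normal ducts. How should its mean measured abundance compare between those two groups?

Let's start with the clock. At roughly 130 minutes per injection, including loading and equilibration, 224 samples take about twenty days, leaving little slack for cleaning. Over that time the column ages and the source gets dirty, so we might lose a few tens of percent of signal. Could that create a group difference?

We have about 56 samples per group, and roughly three of each type run daily. Even with a 30% decline across the series, an offset of a whole day between the groups' average run dates would produce only about 1.5% bias, and interleaving should keep the offset well below that. Normalising to total ion current then removes most of the shared sensitivity loss. Peptide-specific drift can survive normalisation, but it falls on both groups alike and mainly adds scatter.

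Next we can ask whether anything saturates or runs out. A typical nanoflow column of this length handles around a microgram, against our 200 ng. If the chaperone is roughly 0.1% of the protein and weighs 70 kDa, we load about 0.2 ng, or 3 femtomoles. That is comfortably detectable and unlikely to saturate the detector. Any mild compression would also be similar at equal abundance.

Finally, total ion current is an imperfect proxy for total protein, since normal ducts may carry more poorly extracted collagen. To move our ratio by 20%, however, roughly a fifth of the normalising signal would have to be misrepresented in one group alone. With similarly processed, microdissected benign epithelia, a much smaller effect is likelier. The peptides' individual response factors largely cancel because we compare the same protein.

We should therefore expect essentially the same mean measured abundance in hyperplasia and normal ducts, with a ratio close to one. Drift may widen the spread, but should not separate the means.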